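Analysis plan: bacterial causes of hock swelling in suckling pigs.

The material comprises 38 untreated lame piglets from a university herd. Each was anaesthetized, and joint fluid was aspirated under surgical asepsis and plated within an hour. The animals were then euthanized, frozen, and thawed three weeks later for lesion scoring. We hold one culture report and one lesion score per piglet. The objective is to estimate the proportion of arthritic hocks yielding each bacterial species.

Skin flora become a major concern when joints are swabbed through the skin of thawed carcasses. That situation calls for 70% alcohol before flaming, with normal-looking joints sampled first as controls. Here, the fluid was collected aseptically from living animals, so later freezing and thawing cannot have affected the cultures. We will therefore interpret the reports in the usual way, considering purity and amount of growth. For each species, we will divide positive arthritic hocks by all arthritic hocks cultured and report a 95% binomial confidence interval.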